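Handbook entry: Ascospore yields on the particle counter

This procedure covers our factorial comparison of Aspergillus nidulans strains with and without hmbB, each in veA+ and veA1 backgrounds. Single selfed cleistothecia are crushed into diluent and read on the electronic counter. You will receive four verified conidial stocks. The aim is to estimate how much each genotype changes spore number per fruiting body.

1. Pour 40–45 mL of complete medium per 9 cm dish and never seal it. Routine taping leaves hmbB deletions nearly barren in either veA background, as does unsealed agar of ordinary depth.
2. Include both of those conditions as controls. The apparent need for intermediate aeration rests on little evidence, and our dishes may need a different volume.
3. Inoculate centrally and incubate dark at 37 °C, avoiding airtight tubs. This preserves free edges and gas exchange.
4. Harvest separate dishes after two, four and six weeks, because mutant bodies fill slowly while their spores die. Week four is the working compromise.
5. Pick from the rim, where the rare normal-sized bodies grow. Record miniatures separately, with class frequencies, to avoid overstating fertility.
6. Clean, measure and crush at least ten individually. Verify counts by microscope, since the counter may register reddish debris as spores.
7. Plate 100,000 or more mutant spores, because very few germinate. Percentage viability is 100 × colonies / spores plated.
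8. Log volume, closure, age and position, since each affects the result.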